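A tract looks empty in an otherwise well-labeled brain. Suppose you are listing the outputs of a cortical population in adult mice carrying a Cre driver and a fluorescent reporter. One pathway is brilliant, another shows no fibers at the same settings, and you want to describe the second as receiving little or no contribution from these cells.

A reporter can label one pathway abundantly and miss another from the same population, so the brilliant tract cannot validate the empty one. Inject a Cre-dependent viral tracer of another color unilaterally, sampling several source areas and including large injections. After three to four weeks, search serial images of both tract and target. Accept axons if the virally labeled somata express the reporter and an identically injected Cre-negative littermate is blank. Otherwise, repeat at a lower dose. Until then, write "no labeled axons were detected with this reporter."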